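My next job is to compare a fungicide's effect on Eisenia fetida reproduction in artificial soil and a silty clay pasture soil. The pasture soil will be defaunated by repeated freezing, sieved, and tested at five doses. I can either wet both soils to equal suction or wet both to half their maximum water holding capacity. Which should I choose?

Resident worms would ordinarily confuse the counts, but defaunation deals with them.

The second option assumes that a number suited to one material transfers to another, which hides whatever separates them. Swabs and contact plates give similar bacterial counts on steel, for example, but swabs find far fewer on copper, probably because injured cells die during handling.

Artificial soil is my steel. Half capacity suits it, whereas the clay's fine pores would keep much of that water from the worms. I could lose control reproduction, or mistake drought stress for greater toxicity.

I choose equal suction, about −40 hPa (pF 1.6). I will read the water needed from each soil's retention curve, expecting around 75% of capacity for the clay. I will mix in the fungicide while the soil is barely moist, then add the remaining water vessel by vessel to avoid compaction.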